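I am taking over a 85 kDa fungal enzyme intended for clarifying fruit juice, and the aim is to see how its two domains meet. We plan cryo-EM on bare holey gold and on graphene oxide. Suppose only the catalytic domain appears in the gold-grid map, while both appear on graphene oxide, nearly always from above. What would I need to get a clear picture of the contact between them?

I need side views of molecules with both domains visible. Tilting the graphene oxide grids is the obvious source, but it takes beam time and reduces signal, and those views might already be on disk. With kinesin-binding protein, unsupported ice holds a complete minority in complementary orientations, even though its map is truncated. I can't assume that an enzyme does likewise, so I'll treat it as my first lead.

The important move is getting the single-domain majority out of the way. Beginning with all the gold-grid picks, I'll remove those dominant classes and divide what remains into more 2D classes than before, say 200 instead of 100. I'll judge the averages by sharpness and by completeness against the graphene oxide ones, ignoring how few members they have.

Two-domain side views will go into a joint refinement with the intact graphene oxide particles, where I'll look for better directional resolution and a well-defined second domain. If they are useful but scarce, I'll collect more untilted images in thin unsupported ice. If there are none, I'll schedule a pilot at 30–35°.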